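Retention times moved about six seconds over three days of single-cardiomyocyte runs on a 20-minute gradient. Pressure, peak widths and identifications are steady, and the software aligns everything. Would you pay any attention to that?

No, I'd keep running. Six seconds over three days is 0.5% of your gradient, well within normal variation from room temperature, solvent aging and the column settling. With steady pressure, peak widths and identifications, there is nothing to fix, and alignment handles a shift that small easily.

Just keep logging a few peptides in your usual QC. I'd look again only if the drift accelerated, jumped by tens of seconds between runs, or came with a pressure change, broader peaks or fewer identifications.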